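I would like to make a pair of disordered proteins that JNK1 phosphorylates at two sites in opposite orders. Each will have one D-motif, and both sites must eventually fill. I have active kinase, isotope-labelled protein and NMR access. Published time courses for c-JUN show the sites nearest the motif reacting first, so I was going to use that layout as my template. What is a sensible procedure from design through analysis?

That template is easy to misread. The near sites in c-JUN are serines and the far ones are threonines, so position and sequence change together. For downstream JNK1 sites, the acceptor and its flanks largely set the order, and spacing buys little separation.

1. Put both sites about 13 to 43 residues C-terminal to the D-motif. Upstream sites are very slow and may never fill. Distance could matter more outside this window.

2. Make the early site serine and the late site threonine, with proline after each.

3. Use matching or similarly efficient flanks. This deserves the most care, because flanks can make a threonine outrun a serine. Build the partner protein by exchanging only the acceptors.

4. Assign the NMR signals with single alanine mutants and record time courses. Fit each occupancy to p(t) = 1 − exp(−kt), and confirm that both approach completion.

5. Calculate r = k_fast/k_slow separately for each protein. With the early site at 90%, the late site stands at 1 − 0.1^(1/r), or 68% for r = 2 and 21% for r = 10. Allow about 3/k_slow for the late site to reach 95%.

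6. If the order does not reverse, suspect the flanks. Equalise them, or transfer each acceptor with its flanks to the other position.

7. Look for lags, and for rate changes when the other site is alanine. If neither appears, treat the sites as independent. A fraction r/(1 + r) of molecules then takes the fast site first, so some will always go the other way.

The support comes largely from one scaffold, other groups have had mixed results, and clean reversal with matched flanks remains a prediction. Test both proteins in replicate. For another kinase or substrate, separately swap segments, move the motif and exchange acceptors, since position does govern rates for ERK2 on Elk-1.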